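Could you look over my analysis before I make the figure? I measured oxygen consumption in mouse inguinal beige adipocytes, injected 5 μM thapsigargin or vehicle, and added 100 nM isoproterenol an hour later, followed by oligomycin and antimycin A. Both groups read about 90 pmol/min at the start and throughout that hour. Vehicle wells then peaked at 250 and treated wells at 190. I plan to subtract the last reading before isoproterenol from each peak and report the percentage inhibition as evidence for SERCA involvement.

An agonist response is a difference between two readings, so it can shrink through either a lower peak or a higher starting point. When thapsigargin raises resting respiration, subtracting the post-drug level counts that rise as inhibition. Your wells stayed at 90 before and after the drug, just as the vehicle wells did. There is no shift to distort the result, and your planned subtraction is right.

1. Plot the complete traces with the injections marked, so that readers can see the flat hour before stimulation.

2. Subtract the last pre-agonist reading from the peak. Your group means give 250 − 90 = 160 pmol/min for vehicle and 190 − 90 = 100 pmol/min for thapsigargin.

3. Calculate inhibition as 1 − (treated increment / vehicle increment). That is 1 − 100/160, or about 38%. Repeat the calculation for each independent culture to estimate the uncertainty.

4. Examine the oligomycin readings. SERCA consumes ATP, so the respiration that thapsigargin removes should be ATP-linked, and the gap between groups should largely close after oligomycin.

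5. Exclude toxicity. Check viability and cell number after the same exposure, and use FCCP in parallel wells to see whether treated cells retain their respiratory capacity. Damaged cells could also give a lower peak.

6. Confirm the interpretation with SERCA2 knockdown and with calcium chelation using 20 μM BAPTA-AM. Include combined ATGL and HSL inhibition on those plates as a positive control for suppressing the response.

Go ahead with the figure, and state that thapsigargin reduced the isoproterenol response by about 38% without changing resting respiration. If the cells prove healthy, partial dependence on SERCA is a reasonable reading, and the independent tests will show how firmly you can claim it.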